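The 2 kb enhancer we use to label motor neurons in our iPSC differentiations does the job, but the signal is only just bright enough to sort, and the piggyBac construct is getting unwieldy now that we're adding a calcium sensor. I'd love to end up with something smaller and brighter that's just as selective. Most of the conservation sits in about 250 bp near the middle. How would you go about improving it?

I'd try two or three tandem copies of the conserved core in front of a minimal promoter. Three copies come to about 750 bp, and multimerizing often increases output. The risk is that the flanks contain sites that support motor neuron expression or keep other cell types dark, so both strength and selectivity need testing.

1. Define the core using motor neuron ATAC-seq and ISL1 or LHX3 binding data, if available. Keep some native sequence on each side, since alignments can miss functional edges, and extend it to 300 or 400 bp if the peak runs beyond the conservation.
2. Build versions with one, two and three copies, keeping your current promoter and fluorophore so that they compare directly with the 2 kb original. Include a promoter-only control. Separate the copies with different 10 to 20 bp spacers, grow the plasmids in a recombination-reduced strain at 30 °C, and sequence them whole.
3. Make piggyBac pools with matched DNA amounts and similar copy numbers, then compare them across two or three differentiations. Measure separation from the negative cells on your usual sorting day.
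4. Stain the sorted fractions for ISL1 and HB9, with CHX10 to catch V2a interneurons. Check undifferentiated cells and progenitors for leak too. Keep the smallest version that improves brightness without losing purity or yield.

If the core is bright but leaky, use fewer copies or restore each flank in turn. If one copy works but the multimers don't, try native flanking sequence in place of the spacers, since a core that works alone may go silent between foreign sequences. If it is dim both alone and as a multimer, important sites probably lie outside it, and trimming the original to about 1 kb is the better route.

You can also gain signal without changing the enhancer. A brighter fluorophore, a good Kozak context and a small intron are cheap in size, while WPRE often helps but costs about 600 bp. I'd reserve Gal4/UAS amplification for last, since it adds bulk and amplifies leak.

If your sensor is GCaMP, its resting fluorescence may be too dim for sorting. Linking it through a 2A peptide to a bright red protein such as mScarlet gives you a sorting marker and an imaging reference from one cassette.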